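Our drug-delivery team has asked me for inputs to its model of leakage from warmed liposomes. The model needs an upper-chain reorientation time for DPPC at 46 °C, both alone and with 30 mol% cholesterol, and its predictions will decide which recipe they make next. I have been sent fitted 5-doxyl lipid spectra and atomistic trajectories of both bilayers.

Their ranking will inherit whichever time I supply. Copying the label could make cholesterol's entry about twice too long, while a cone with unchanged diffusion would make it too short. I anticipate substantially greater host order on a similar timescale.

I need each bilayer's own second-rank correlation curve, using the unit vector perpendicular to both C–H bonds at sn-2 carbon 5. I'll fit two exponentials above a plateau S², subtract that plateau, divide by 1 − S² and integrate. I'll send that time and S separately. The evidence is mixed, so I'll request an NMR relaxation check.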